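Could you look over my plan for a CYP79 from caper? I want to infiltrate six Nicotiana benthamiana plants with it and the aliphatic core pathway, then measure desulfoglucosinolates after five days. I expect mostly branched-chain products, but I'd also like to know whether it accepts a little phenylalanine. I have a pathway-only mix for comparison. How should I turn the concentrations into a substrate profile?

Add a CYP79D2 treatment before you infiltrate. Your pathway-only leaves should contain roughly 1 nmol/g benzyl glucosinolate, and that becomes undetectable with CYP79D2, an active enzyme that does not use phenylalanine. If the caper enzyme also clears this background while making a similar amount itself, subtraction will wrongly give zero.

Use identical downstream strains and doses in all three mixes. Quantify every product in each, with a benzyl detection limit well below 1 nmol/g. Present the three sets of unsubtracted values together, headed "aliphatic core pathway".

You can subtract for products that are far above the pathway-only level or missing from it. For a small benzyl signal, take the caper mean M and the pathway-only mean B and report max(0, M − B) to M. This range precedes sampling error and assumes no stimulation of host production.

If M is significantly higher than B, conclude that the enzyme increases benzyl glucosinolate. If they match, leave phenylalanine unresolved and try measuring oxime formation in microsomes fed only phenylalanine.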